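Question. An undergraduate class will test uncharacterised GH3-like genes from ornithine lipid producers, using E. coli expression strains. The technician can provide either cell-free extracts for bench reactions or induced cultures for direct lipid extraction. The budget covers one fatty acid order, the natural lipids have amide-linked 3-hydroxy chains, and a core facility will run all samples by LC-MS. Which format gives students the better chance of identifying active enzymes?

Model answer. Beginners might be expected to struggle with lipid detection, but the core facility takes that out of their hands.

The formats really differ in who provides the substrates. An assay that leaves this to a living cell tests the cell's stocks and the enzyme together, and cannot say which has failed. With cultures, E. coli must provide free fatty acid. Its scarcity is a plausible, though unproven, explanation for the fact that a working GH3-like enzyme can produce nothing detectable in cells. Adding acid to the medium may not rescue it, since the bacterium converts it to acyl-CoA on entry. Students could do everything correctly and still record active genes as inactive.

The class should screen the extracts. The technician should dry 100 µL of 0.1% Triton X-100 with 10 µL of 200 mM fatty acid per reaction, then resuspend in Tris and sonicate for 20 minutes. Students make this up to 200 µL with 100 µL extract, 5–10 mM ATP, 10 mM MgCl₂ and ornithine, for which 1 mM is an untested but reasonable start. They incubate at pH 8 and 30°C for 30–60 minutes, with empty-vector controls, and extract the lipids. The order must include palmitate as well as the hydroxy acid, for separate tubes. Homologues may differ, but the obvious hydroxylated choice can give only a very weak signal.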